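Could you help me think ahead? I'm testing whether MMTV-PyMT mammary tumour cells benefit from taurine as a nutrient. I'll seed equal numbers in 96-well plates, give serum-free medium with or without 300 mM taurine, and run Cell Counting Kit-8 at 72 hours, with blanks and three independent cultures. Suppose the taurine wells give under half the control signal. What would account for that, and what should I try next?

The first thing I'd look at is the dose. Taurine is a zwitterion at culture pH, so 300 mM adds roughly 300 mOsm/kg to medium that is already near 300. Plasma taurine is only tens to hundreds of micromolar. Cells can accumulate taurine as a protective osmolyte, but uptake is too slow to prevent the initial shrinkage. Doubling the osmolality for 72 hours, especially without serum, could easily halve the signal through arrest and death.

CCK-8 also reports reducing activity, which could fall in stressed survivors and exaggerate the loss. Direct dye interference is unlikely to explain much, since taurine is a poor redox reagent and matched blanks would reveal any background.

Hyperosmotic stress is therefore the likeliest explanation, and the result would say little about taurine as a nutrient. Next, try about 0.05, 0.2, 1, 5 and 20 mM in a taurine-free base medium, checking that the untreated cells stay viable without serum. If you keep the 300 mM condition, compare it with mannitol matched by measured osmolality, and check the pH. Confirm with live and dead cell counts. Similar suppression by mannitol would support the osmotic explanation, while a nutritional benefit should appear at the low doses.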